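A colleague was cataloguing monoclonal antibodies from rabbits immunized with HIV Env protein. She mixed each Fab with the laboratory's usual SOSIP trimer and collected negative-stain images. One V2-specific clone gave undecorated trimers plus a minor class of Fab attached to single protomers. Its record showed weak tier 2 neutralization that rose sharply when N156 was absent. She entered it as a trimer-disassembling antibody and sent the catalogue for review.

That entry goes beyond the images. A Fab that cannot reach its site on closed Env could simply collect stray protomers. The rise in potency without N156 suggests that this clone needs occluded-open Env, in which the protomers swing outward while remaining associated and V1V2 still covers V3.

She should reconstruct the minor class and superimpose it on closed and occluded-open models. If neighboring protomers obstruct the Fab only in the closed model, she should repeat the imaging with an N156Q trimer that retains N160 and its stabilizing changes. Losing this apex-stabilizing glycan can take bound trimers from undetectable to obvious.

The new protein needs its own quality control, since certain N156 mutants lose much of their PGT145 binding and yield more non-native particles. She should measure that binding before choosing a column. If it is weak and 2G12 binds, 2G12 affinity followed by size exclusion is an option. Either way, EM must show intact trimers before Fab goes in.

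Support comes from a few macaque antibodies, so the matched parent is an essential control for this rabbit clone.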